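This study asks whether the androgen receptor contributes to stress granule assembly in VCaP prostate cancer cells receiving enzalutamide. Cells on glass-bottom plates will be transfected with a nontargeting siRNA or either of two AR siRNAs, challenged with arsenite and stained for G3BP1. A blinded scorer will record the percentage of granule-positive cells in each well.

AR knockdown shifts the timing of granule formation, and the shift is visible only under mild stress. Counts taken late, or above approximately 100 µM arsenite, can match even when AR contributes.

**Calibration.** Nontargeting wells will receive 10 µM enzalutamide or vehicle for 24 hours, followed by 60 minutes at 0, 10, 20, 50 or 100 µM arsenite. The working dose will be the lowest yielding clear granules exclusively in combination, anticipated to be near 20 µM. If arsenite alone exceeds background in a later run, we will repeat it at a lower dose.

**Primary contrast.** Within each independent transfection, we will subtract the knockdown percentage from the nontargeting percentage under combined treatment at 30 and 60 minutes. High-dose wells will establish only that all groups can assemble granules.

**Interpretation.** An early deficit that closes near 75 minutes will be reported as delayed assembly. Both siRNAs must agree, with G3BP1, YTHDF3, YB-1 and CAPRIN1 levels unchanged. Because this window derives from a single line, pilot control kinetics will determine the final times.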